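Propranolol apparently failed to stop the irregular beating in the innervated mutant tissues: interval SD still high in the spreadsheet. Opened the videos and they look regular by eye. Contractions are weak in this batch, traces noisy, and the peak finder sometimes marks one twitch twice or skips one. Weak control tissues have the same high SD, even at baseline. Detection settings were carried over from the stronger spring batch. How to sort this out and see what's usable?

The high SD is almost certainly a detection artefact, given that weak controls show it too and the videos look regular. For now, the spreadsheet can't tell you whether propranolol worked, but the recordings may.

1. Confirm it on a few traces by overlaying the detected peaks. Double marks give two short intervals adding up to one normal interval, while missed beats give about twice the median. Check against the video, because real ectopics and pauses can look similar.
2. Improve the signal. Re-extract from a tight region around the post or most mobile edge, and smooth over about 50 ms. Use displacement if possible, since speed traces have separate contraction and relaxation peaks.
3. Retune detection. Start with prominence at 30 to 40% of each recording's typical twitch and minimum spacing around 200 ms. Longer spacing risks hiding real premature beats.
4. Validate against hand-marked beats in about ten blinded clips, including weak tissues and a truly irregular one, perhaps from spring. Aim for no more than 1 to 2% missed or extra beats, then freeze the settings and rerun everything.
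5. Apply one quality rule to all groups, such as twitch amplitude at least five times the baseline noise SD. Score failures by hand where beats are visible, and exclude the rest. Report exclusions by group, since propranolol may weaken contraction further.
6. Compare each tissue before and after drug, using interval coefficient of variation and the percentage of premature beats. Slowing alone can raise raw SD.

Check the mutants' pre-propranolol videos first. If they were also regular, even during stimulation, there was nothing to suppress, and you need a stronger batch or a calcium or voltage readout. If they were truly irregular and became regular while vehicle-treated tissues did not, propranolol worked.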